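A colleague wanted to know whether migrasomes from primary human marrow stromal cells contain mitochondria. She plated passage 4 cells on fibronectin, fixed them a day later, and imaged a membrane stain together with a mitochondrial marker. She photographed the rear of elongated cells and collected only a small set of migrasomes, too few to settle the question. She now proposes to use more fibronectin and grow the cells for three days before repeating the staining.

The mitochondrial question depends on having enough migrasomes to inspect, and the first thing to change is the coating. Her plan assumes that they all come from migration. These cells also form them in place as their borders retract, so a surface chosen for crawling may not be the most productive.

She should start with poly-L-lysine at 5 µg/cm². The concentration in µg/mL is 5 times the wetted area in cm², divided by the coating volume in mL. She can expect more migrasomes per cell than on fibronectin, collagen IV or laminins, probably owing to stronger attachment and retention. Extra fibronectin is unlikely to make more cells form fibres, and waiting three days lets migrasomes detach.

She should therefore keep fixation at 24 hours, photograph the full circumference of well-spaced cells, and verify some structures with TSPAN4 before scoring mitochondria. The coating advantage rests on little evidence, so she should confirm it against fibronectin in three independent preparations. If she later asks about mitochondrial shedding during migration specifically, fibronectin would be appropriate.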